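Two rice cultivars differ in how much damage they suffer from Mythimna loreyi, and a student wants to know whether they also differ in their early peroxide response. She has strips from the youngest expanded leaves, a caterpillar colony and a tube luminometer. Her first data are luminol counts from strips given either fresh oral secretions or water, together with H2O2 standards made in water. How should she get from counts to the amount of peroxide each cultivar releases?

The usual approach reads the counts off the water standards, which wrongly assumes that peroxide gives equal light in every tube.

Within the linear range, write the light as L = b + kqC, where b is background, k is sensitivity in water, C is peroxide concentration, and q is the fraction of light the sample allows. Secretions raise C by stimulating the leaf, but they also lower q. The product can therefore stay flat during a real burst. Crude M. loreyi secretions can do this even at 1:500.

We need to bring q near one while preserving the stimulus. Dilution weakens inhibitor and elicitor together. Heating and sterile filtration are unlikely to remove the inhibitor, which is unidentified but behaves like a small molecule. Since larger molecules carry eliciting activity, the solution is to separate by size.

1. Collect regurgitant from late instars fed rice for at least three days, saving some crude.
2. Clear it at 14,000 × g for 10 minutes at 4°C, and call the supernatant volume V0.
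3. **Dialyze it unheated at a 3.5 kDa cut-off and keep the inside fraction.** Overnight in plenty of cold water, changed several times, is a reasonable default. Record the new volume, V1, and freeze aliquots at −80°C.
4. Estimate q without tissue. Read water and both preparations at working strength, five minutes after adding either nothing or 2 µM H2O2. Then q = (spiked sample − unspiked sample) / (spiked water − unspiked water). If the dialyzed value is well below one, dialyze further and make standards in that preparation.
5. Dose rested strips at 1:100, adding (assay volume / 100) × (V1 / V0), and confirm that they respond.
6. Read treated and water controls beforehand and at about one, three and five hours. Convert to H2O2 and subtract starting values.

Because small elicitors can also leave, this compares the cultivars' responses to the high-molecular-weight fraction.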